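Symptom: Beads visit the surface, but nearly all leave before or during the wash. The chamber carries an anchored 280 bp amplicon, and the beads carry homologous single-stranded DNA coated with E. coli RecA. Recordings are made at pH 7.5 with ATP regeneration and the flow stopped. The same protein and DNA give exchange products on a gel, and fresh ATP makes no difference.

Suspect the target's blunt ends. Short, fully paired targets barely react in force-free bead assays at this pH, even with healthy reagents. Anneal the anchored strand to a shorter outgoing strand so that 35–40 nucleotides, complementary to the invader, remain unpaired at each end. Gel-purify the hybrid to remove bare anchor strands. Roughly 10–20% of encounters should then survive washing. Support for this fix is limited, so verify it beside a RecA-free chamber, which should retain very few beads. If blunt ends are essential, use pH 6.5 and expect about one success in twenty.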